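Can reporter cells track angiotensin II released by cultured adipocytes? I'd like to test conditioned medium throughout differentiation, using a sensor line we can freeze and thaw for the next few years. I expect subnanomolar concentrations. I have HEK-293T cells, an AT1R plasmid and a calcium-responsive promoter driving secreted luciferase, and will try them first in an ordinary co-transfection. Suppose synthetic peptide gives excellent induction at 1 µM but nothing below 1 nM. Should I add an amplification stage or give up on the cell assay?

Neither would be justified by that result. In HEK-293T cells with AT1R and a transcriptional reporter, sensitivity depends heavily on how the receptor gene is delivered. Co-transfected cells need over a hundred times more angiotensin II for a half-maximal response (the EC50) than a selected pool with the receptor integrated. The pool reaches the subnanomolar range and the transient version misses it. Uneven plasmid copy number might explain this, or selected cells might carry more functional receptor, but the procedure is the same either way.

1. Put AT1R in a Sleeping Beauty transposon with an antibiotic resistance marker, and transfect it together with the transposase plasmid. For this sensor, you can start here without first refining the prototype.

2. Select for about ten days and expand the survivors together. Don't wait for single-cell clones, because the mixed population already shows almost the entire improvement in EC50.

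3. Transfect your luciferase reporter into that pool. You may want it integrated eventually for convenience, but the sensitivity gain doesn't require that.

4. Apply a full dilution series of synthetic angiotensin II, running from below your expected sample concentrations up to saturation. Include wells without peptide, and fit the EC50.

5. Look specifically at the response over background at the levels you expect from the adipocytes. The EC50 marks the middle of the curve and is not a detection limit, so it cannot by itself say whether your samples will be readable.

It is tempting to spend those ten days varying the receptor-to-reporter ratio instead. That does change expression and fold induction, but how far it moves EC50 isn't established, and an even better response at 1 µM would not answer your question.

If the pool reads your range clearly, proceed to conditioned medium with the simple design. If it falls short there, that is the time to work on amplification.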